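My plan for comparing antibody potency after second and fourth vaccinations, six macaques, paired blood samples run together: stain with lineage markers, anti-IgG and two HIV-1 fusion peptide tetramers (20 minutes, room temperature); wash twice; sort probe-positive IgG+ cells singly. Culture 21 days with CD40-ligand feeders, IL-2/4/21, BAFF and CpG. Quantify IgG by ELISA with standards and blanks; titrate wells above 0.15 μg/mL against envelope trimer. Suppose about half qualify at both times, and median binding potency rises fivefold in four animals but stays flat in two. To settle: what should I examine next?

I wonder first whether anti-IgG and tetramers could cluster receptors and bias which cells secrete enough. But twenty minutes of staining, with bound probe cleared over hours to days, competes with 500 hours of strong stimulation. To fake a fivefold gain, it would have to select by affinity differently at the two bleeds. Identical handling and similar qualifying fractions make that unlikely.

Could the titration run out of range? My threshold of 0.15 μg/mL is about 1 nM IgG, so a marginal well could define an EC50 near 0.1 nM but not 10 nM. At the other end, bivalent binding and antibody depletion can make tight binders look alike, very roughly below 0.1 nM. These limits would tend to hide an improvement, so they matter mainly if the two flat animals sit at either extreme.

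I would accept the gain among the recovered antibodies in four animals, then check the existing curves to see whether the other two started strong or stayed weak. My next experiment would be to sequence paired heavy and light chains from both bleeds, separating maturation within lineages from replacement by better clones. I would then express representatives to measure Fab affinity and neutralisation.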